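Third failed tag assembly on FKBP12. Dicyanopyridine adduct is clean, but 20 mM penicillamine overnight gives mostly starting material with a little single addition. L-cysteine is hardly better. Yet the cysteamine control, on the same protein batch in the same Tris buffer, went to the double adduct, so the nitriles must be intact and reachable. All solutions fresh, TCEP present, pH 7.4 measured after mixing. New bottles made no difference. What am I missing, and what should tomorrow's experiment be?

You're most likely missing both salt and concentration. At 20 mM this step tends to stop after one addition, and getting mostly starting material makes me suspect your Tris buffer has little NaCl. Cysteamine shows that the nitriles are intact, but it is smaller and lacks the carboxylate, so it can succeed where cysteine and the bulkier penicillamine are too slow, particularly at a crowded or acidic site. Salt speeds the condensation, possibly by screening charge repulsion, though how much may vary with the protein.

Tomorrow, set up small aliquots at 25 °C with 100, 250 and 500 mM cysteine, the same series with penicillamine as solubility allows, and your cysteamine control. Include 300 mM NaCl and 10 mM TCEP, and adjust each solution to pH 7.5 before it meets the protein. Exchange the protein into the strongest solutions, since you can't make much more concentrated stocks. Take masses at 30 minutes, when the 500 mM tubes should be finished, and overnight, looking for +208 Da with cysteine or +264 Da with penicillamine. Single additions give half those values.

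If conversion climbs with concentration, scale up the best condition, using pH 8 and 30 °C to finish if necessary. Desalt thoroughly before adding metal.

Also include one 500 mM cysteine tube without NaCl and another with 6 M guanidinium chloride. The first checks how much added salt matters for FKBP12, while rescue only by denaturant suggests crowding, so assemble unfolded and refold. If neither salt nor denaturant helps, move the site or use a preloaded DOTA tag. The cysteamine product is no substitute, because it lacks the carboxylates needed for tight binding.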